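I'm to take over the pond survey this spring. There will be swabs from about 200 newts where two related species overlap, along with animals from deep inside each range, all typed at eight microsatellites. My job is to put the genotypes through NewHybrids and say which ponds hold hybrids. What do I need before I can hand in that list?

I need my false call rate, since a small panel can make pure animals look hybrid. I'll simulate pure, F1, F2 and backcross newts from the distant references and classify them with my survey settings. I'll also rerun the real newts in different groupings. The calls stand if pure simulations are seldom mislabeled, hybrid simulations are found, and the ponds far exceed the false rate however I group them. Failing that, I'll try a tighter cutoff and have suspects and references typed at thousands of SNPs. Meanwhile, my list gets the heading "putative hybrids".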